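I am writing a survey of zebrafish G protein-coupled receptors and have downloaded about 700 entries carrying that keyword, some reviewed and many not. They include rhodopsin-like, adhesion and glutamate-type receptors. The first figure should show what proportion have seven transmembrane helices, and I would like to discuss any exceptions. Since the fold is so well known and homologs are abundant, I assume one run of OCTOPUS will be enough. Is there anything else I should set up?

One run could tell you more about the program than about zebrafish. A predictor that does well on a nonredundant benchmark can miss the seven-helix count in roughly half of a receptor collection, because one weakness recurs among similar sequences. A famous fold and deep alignments offer no guarantee.

I cannot simply name a better tool. Results conflict between labs, and HMMTOP and TMHMM can swap places between GPCR collections for unknown reasons. The evidence also involves older versions, so check current ones in your own pipeline.

Start by estimating from the reviewed entries how many should have seven helices, as the keyword will have caught some nonreceptors. Remove transit and signal peptides, and constrain the N-terminus exposed by signal peptide removal to the non-cytosolic side.

Now do the essential test. Run OCTOPUS alongside several different algorithms, such as SCAMPI-MSA, Philius, TMHMM and HMMTOP. Score each on well-characterized receptors from every large subfamily in your download.

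Next, transfer experimental topologies from homologs that have over 40% identity, over 80% of your receptor's length and all helices within the alignment.

Combine the sources at each residue using this formula:

Support for a label = summed weight of sources giving that label / total weight.

A predictor's weight is its per-protein accuracy between 0 and 1, while experimental evidence weighs about 20. Use the supports to constrain a topology hidden Markov model. Take the mean posterior probability of the labels along its best path as the reliability, and recalibrate a provisional threshold of 0.85 on your known receptors.

Finally, inspect every split vote, low reliability and departure from seven before discussing it as a real exception.

For the figure alone, curated counts should serve about as well wherever they exist, although many began as predictions. Use the consensus for the rest, and say which source supplied each count.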